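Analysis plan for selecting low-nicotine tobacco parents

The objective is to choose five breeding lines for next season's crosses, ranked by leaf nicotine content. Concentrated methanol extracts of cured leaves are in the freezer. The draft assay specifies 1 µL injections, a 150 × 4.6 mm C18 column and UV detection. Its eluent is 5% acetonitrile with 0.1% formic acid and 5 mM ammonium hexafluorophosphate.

Before ranking lines, we will raise the aqueous hexafluorophosphate concentration to 20 mM and prepare extracts and calibrants in mobile phase. When this retaining counterion is scarce, methanolic injections even below 0.1% of the void volume can produce erratically distorted peaks, and the resulting integration errors could reorder similar lines. Should the draft eluent and methanol have to stay, we will inject 0.5 µL. Because these limits have little supporting evidence across systems, selection will proceed only after six overlaid injections of the richest extract agree in shape and area.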